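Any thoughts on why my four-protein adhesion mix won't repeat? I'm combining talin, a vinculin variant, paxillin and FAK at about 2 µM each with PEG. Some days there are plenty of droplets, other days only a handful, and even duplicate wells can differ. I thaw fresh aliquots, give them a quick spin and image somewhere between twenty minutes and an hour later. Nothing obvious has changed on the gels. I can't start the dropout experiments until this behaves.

My best bet is that you're close to the phase boundary, where small handling differences have large effects. Disagreeing duplicates point to the wells and mixing more than the protein stocks.

- PEG pipetting and mixing come first. Use a 2x PEG stock, add it last to a protein master mix and mix identically each time. Keep salt carried over from the stocks constant.
- Timing matters because droplets grow, fuse and settle considerably between twenty and sixty minutes. Image sealed wells at 30 minutes, at a fixed temperature and height, and measure total droplet area across several preset fields.
- Untreated glass can soak up protein or flatten droplets, so passivate with PEG-silane or BSA.
- A quick spin leaves aggregates that can seed droplets. Use 10 minutes at about 20,000 g and 4 °C, then measure the supernatant concentration.

To tell these apart, compare three wells split immediately from one complete mix with three assembled separately. Scatter only in the separate wells implicates pipetting, while scatter in both suggests surfaces or imaging. Alongside, run 1, 2, 3 and 4 µM to locate the boundary.

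If only day-to-day variation remains, check for ATP carryover, since FAK can phosphorylate itself and paxillin. Start dropouts at roughly twice the threshold concentration once it repeats on three days, with the complete mix on every plate.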